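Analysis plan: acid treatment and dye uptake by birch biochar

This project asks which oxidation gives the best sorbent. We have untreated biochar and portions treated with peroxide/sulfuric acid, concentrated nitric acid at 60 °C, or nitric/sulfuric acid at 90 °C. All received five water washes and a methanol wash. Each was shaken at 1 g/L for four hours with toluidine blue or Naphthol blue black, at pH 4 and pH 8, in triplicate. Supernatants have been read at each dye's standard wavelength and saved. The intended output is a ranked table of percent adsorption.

A table calculated straight from these readings could award first place to a material that merely changes the dye's color. Biochar given nitric acid or harsh mixed-acid treatment can shed brown fragments despite washing. They apparently bind dissolved dye and move its band about 35 nm to longer wavelengths. By calculation, a Gaussian band 80–100 nm wide at half height would then lose 30–40% of its reading with no dye removed. A biochar-only blank cannot restore that loss.

We will therefore withhold every percentage until its combination of material, dye and pH has been validated.

1. We will shake each biochar in dye-free buffer at 1 g/L for four hours and centrifuge it. Brown leachate will be recorded as a warning.
2. We will collect full spectra of the leachate, test supernatant and dye-only control. After leachate subtraction, the test band must match the control in position and shape within triplicate scatter. This is the deciding comparison.
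3. We will add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with standards in buffer. A difference will show interference without the bulk solid. This control follows from the proposed mechanism but has no established record.
4. Where shape and response are unchanged, we will calculate percent adsorption as 100 × (C0 − Cf)/C0. C0 is the control concentration and Cf is the residual concentration.
5. Where the band shifts, we will report the leaching and shift, state that the assay cannot quantify adsorption, and exclude the material from the ranking. The new maximum will not be used, because free and bound dye may differ in absorptivity. Any number will require separately validated chromatography with spike recovery, or validated extraction of dye from the solid.

If a failed sorbent can be remade, we will try peroxide/sulfuric acid, or nitric/sulfuric acid at no more than 60 °C for no more than 30 minutes. These limits rest on little evidence and the binding is inferred, so new batches will undergo the same checks.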